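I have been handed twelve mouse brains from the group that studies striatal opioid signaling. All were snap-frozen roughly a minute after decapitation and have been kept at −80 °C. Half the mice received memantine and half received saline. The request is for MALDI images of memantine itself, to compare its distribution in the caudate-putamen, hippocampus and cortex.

My first question is whether brains that went straight into the cold will do. Had the group wanted enkephalins or substance P, I would be uneasy. Cold merely suspends peptidase activity, and those peptides can fade from whole regions during collection and preparation. For that job I would ask for new brains, heated at 95 °C while still fresh.

But the only target here is memantine. It is a stable small drug with no peptide bonds, so peptidases have nothing to cut. Heating would add some flattening and drying without solving any problem, and I see no reason to use more animals.

I will therefore work with these brains as they are. I will cut matched levels, thaw-mount and dry the sections, then spray on deuterated memantine and matrix. Dividing the drug signal by the standard's signal will help correct for regional ion suppression. The saline brains will tell me whether anything else shares that mass. After that, I can outline the three regions and compare their means, using one value per region per mouse.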